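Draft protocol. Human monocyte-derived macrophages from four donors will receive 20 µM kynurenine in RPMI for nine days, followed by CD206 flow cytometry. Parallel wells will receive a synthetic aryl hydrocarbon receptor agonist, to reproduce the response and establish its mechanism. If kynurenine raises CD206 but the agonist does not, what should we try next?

Comments. The design assumes that a metabolite stays unchanged through a long incubation. Cells may instead convert it into a different signal, which a mimic of the starting compound would never supply. Your agonist could fail for that reason, and screening stronger ones would not help.

In mouse macrophages, kynurenine's slow effect on CD206 is likely mediated by the quinolinate they make, probably through NMDA receptors, Foxo1 and PPARγ. In human cells this is a suspicion, so check it before pursuing receptors.

1. Compare vehicle with kynurenine and quinolinate, each at 20 µM, on days six and nine.
2. Repeat each treatment with UPF648, which inhibits kynurenine 3-monooxygenase.
3. Verify by mass spectrometry that quinolinate forms and that the inhibitor lowers it.
4. Accept conversion as the explanation if the block disables kynurenine while added quinolinate still raises CD206.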